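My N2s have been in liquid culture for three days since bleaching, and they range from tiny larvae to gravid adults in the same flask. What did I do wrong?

Possibly nothing, because the tiny larvae may be the next generation. N2 starts laying about three days after bleaching at 20°C, and nearly a day sooner at 25°C, so a slightly warm shaker is enough. Put a drop on an unseeded plate and stage about 50 animals. Adults and L1s with little in between mean progeny. In that case, check the flask temperature and harvest earlier, or add 50 to 120 µM FUdR at L4 if your experiment allows it.

A continuous spread of stages points to uneven growth, usually from too little food or air. Look for cleared medium, pale worms or thin dauers. Aim for about one worm per µL in S complete with 5 to 10 mg/mL wet OP50, topping up as it clears. Fill the flask to no more than a fifth and shake at 150 to 180 rpm. If it smells foul or contains unusual clumps, suspect contamination and restart with fresh medium.

The other likely cause is a poorly synchronized start. Eggs put straight into food hatch over roughly ten hours, and any worms that survive bleaching widen the gap. Bleach until the adults break apart, usually four to six minutes, wash three times and check that only eggs remain. Hatch them in M9 without food for 16 to 20 hours with gentle rocking, then count and feed the arrested L1s together.

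Next time, put some of those L1s on a seeded plate too. If only the flask grows unevenly, the culture conditions are responsible, whereas unevenness in both implicates the egg preparation. If liquid growth stays patchy, raise them on plates and transfer at L4.

You can still rescue this flask by letting the adults settle in a tube for a few minutes, removing the suspended larvae and bleaching the pellet.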